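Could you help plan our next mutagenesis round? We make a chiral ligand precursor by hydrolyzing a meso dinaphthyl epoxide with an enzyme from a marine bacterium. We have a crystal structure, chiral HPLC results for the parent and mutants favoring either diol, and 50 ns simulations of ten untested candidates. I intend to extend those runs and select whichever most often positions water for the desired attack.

Spend that computer time on transition states. With naphthyl groups on the reacting carbons, counting attack-ready poses misses late crowding and conjugation, and longer runs can still pick the wrong enantiomer.

Build clusters of 300–350 atoms containing substrate, water, catalytic residues and pocket lining. Locate both ring-opening transition states with dispersion-corrected DFT, and favor candidates whose desired route lies furthest below its competitor while retaining an accessible barrier. This approach has had little testing, so require it to recover your measured reversals first. Treat gaps of a few kJ/mol as unresolved.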